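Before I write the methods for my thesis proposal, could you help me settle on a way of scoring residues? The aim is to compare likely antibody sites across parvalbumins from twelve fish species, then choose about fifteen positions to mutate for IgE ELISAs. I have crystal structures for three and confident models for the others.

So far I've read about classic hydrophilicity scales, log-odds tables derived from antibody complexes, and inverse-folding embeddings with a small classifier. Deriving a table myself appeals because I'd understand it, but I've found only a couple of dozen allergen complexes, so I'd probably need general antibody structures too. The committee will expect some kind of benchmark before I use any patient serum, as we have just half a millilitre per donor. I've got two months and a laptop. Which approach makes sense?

I'd use a pretrained inverse-folding predictor such as DiscoTope-3.0, combined with surface conservation across your twelve parvalbumins. It accepts predicted structures and has a web server, so a laptop is enough. Hydrophilicity scales are too weak to guide mutations. Your own log-odds table makes a good interpretable comparator, and a fallback if it performs equally well. Build it from 100 or more nonredundant general complexes in SAbDab, using 4 Å contacts, a pseudocount of 1 and, initially, averaging over 10 Å. Keep buried residues in the background for all-residue AUC, which rewards surface versus core composition. For choosing among exposed positions, the better background is uncertain, so compare whole-chain and surface backgrounds by surface-only AUC.

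Spend about three weeks benchmarking both methods against solvent accessibility on your allergen complexes, excluding any with relatives in either training set. Report per-antigen AUC and precision among the top fifteen residues. Expect modest accuracy, and check against published parvalbumin IgE mapping, since neither method is IgE-specific.

Then choose about twelve exposed positions across three or four patches, plus three low-scoring surface controls. Conserved patches are candidates for cross-reactivity, and variable ones for species-specific binding. Score the calcium-bound forms and leave calcium-coordinating residues alone, because calcium loss itself reduces IgE binding. Check mutant folding by circular dichroism.

Optimise the ELISA with a commercial antibody and spare positive serum first. At 1:10 dilution and 50 µL per well, fifteen mutants plus wild type in duplicate use 160 µL per donor, leaving enough for controls and one repeat.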